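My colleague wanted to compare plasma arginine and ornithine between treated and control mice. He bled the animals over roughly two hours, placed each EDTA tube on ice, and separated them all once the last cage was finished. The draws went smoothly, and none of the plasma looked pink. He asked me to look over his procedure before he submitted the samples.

I would collect again, this time spinning each tube immediately and quick-freezing its plasma for storage at −80°C. Neither chilling nor a tidy draw guarantees preservation. In mouse whole blood held that long, arginine can sink from around 100 µM to under 20 µM while ornithine climbs past 150 µM. Arginase working in the tube is the likely reason. How often this happens is not established, so he could compare his existing samples with promptly separated ones. Without that validation, he should not report them as circulating concentrations.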